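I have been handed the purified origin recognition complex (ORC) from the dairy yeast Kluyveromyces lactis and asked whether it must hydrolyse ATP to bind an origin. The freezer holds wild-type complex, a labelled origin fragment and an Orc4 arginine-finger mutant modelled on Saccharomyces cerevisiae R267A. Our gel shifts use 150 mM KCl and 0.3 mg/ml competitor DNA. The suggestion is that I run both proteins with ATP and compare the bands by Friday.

What would a faint mutant band tell me? I could blame hydrolysis only if the substitution left binding intact. In S. cerevisiae it does not. R267A looks normal in mild footprinting, yet in a buffer like ours it lacks the roughly sevenfold boost that ATP gives wild type. The evidence there covers one origin, so I must check our species myself.

My main comparison will therefore be wild type with ATP against wild type with ATPγS. That analogue is slowly hydrolysed, so I will measure turnover if incubations run long.

I will also run both proteins side by side with ATP, ATPγS and no nucleotide, treating the last mixture with apyrase before ORC goes in. I need an Orc1 Walker A mutant and a disrupted-site probe as controls.

From the single-ORC band I will calculate shifted/(shifted + free) and normalise to wild type with ATP on that gel. Below saturation, a plus-ATP to minus-ATP ratio near one means stimulation is gone. If the mutant fails while ATPγS supports wild-type binding, I cannot blame lost hydrolysis.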